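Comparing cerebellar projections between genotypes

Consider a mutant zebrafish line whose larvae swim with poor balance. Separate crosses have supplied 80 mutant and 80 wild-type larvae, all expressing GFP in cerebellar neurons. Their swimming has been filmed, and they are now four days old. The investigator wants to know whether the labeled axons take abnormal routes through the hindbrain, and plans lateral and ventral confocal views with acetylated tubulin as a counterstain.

These views require brains free of eyes, jaw and gills. Conventional paraformaldehyde fixation followed by dissection costs about five minutes per specimen, or some thirteen hours here. Larvae fixed in trichloroacetic acid (TCA), however, come apart after brief collagenase treatment while their brains stay whole. The fixative is the crucial choice. TCA precipitates proteins without cross-linking them, which probably eases digestion, and paraformaldehyde-fixed tissue cannot be assumed to respond similarly.

Prepare PBST by adding 1% Triton X-100 to phosphate-buffered saline (PBS), and process each genotype separately.

1. Anesthetize the larvae and fix them in 2% TCA in PBST, either overnight at 4°C or for several hours at room temperature.
2. Rinse through several changes of PBST.
3. Rock in 1 mg/mL collagenase in PBS for 10–20 minutes under close observation.
4. When bodies start separating, or at 20 minutes, wash repeatedly in PBST.
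5. Swirl gently in a Petri dish of PBST and gather the brains. Many will retain the spinal cord.
6. Block for one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin. Methanol and proteinase K are unnecessary.
7. Apply anti-GFP and anti-acetylated tubulin, initially at 1:1,000, overnight at 4°C. Wash, then add secondaries at 1:500 for another night at 4°C.
8. Mount in PBS in a well cut from layered electrical tape, just deep enough that moving the coverslip rolls the brain.

Yield and the best collagenase type and temperature are not established. Begin with spare wild types at room temperature, comparing 10, 15 and 20 minutes. Count intact brains, confirm that stained tracts are unbroken, and digest less if brains fragment.

Check any additional antibody against paraformaldehyde-fixed controls. Conventional dissection remains preferable for TCA-sensitive antigens, native fluorescence, bright-field anatomy or a handful of specimens.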